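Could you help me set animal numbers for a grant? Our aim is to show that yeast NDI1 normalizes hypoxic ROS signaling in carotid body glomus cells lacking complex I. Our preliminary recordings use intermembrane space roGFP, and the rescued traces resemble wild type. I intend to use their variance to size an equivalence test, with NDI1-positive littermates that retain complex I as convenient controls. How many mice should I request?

A normal-looking intermembrane signal can coexist with a reversed matrix signal. Hypoxia ordinarily lowers matrix ROS in glomus cells, but raises it when matrix-facing NDI1 is present. Reduced ubiquinone probably stalls the enzyme, causing an electron leak, and peroxide may then diffuse outward. Your test could therefore find equivalence even though signaling differs. Settle the endpoint before counting mice.

1. Make matrix-targeted roGFP your primary readout. Keep the intermembrane data as evidence that the usual signal returns.

2. Use NDI1-free wild type as the reference, alongside knockouts and rescued knockouts. Your proposed controls belong in a fourth experimental group, because NDI1 reverses the matrix response even with complex I intact.

3. Remove any GFP reporter accompanying the transgene, since it contaminates roGFP fluorescence.

4. Run a pilot, following each cell continuously through baseline, hypoxia near 15 mmHg and recovery. Subtract background, calculate R = F400/F484, and take ΔR = R(hypoxia) − R(baseline) before reoxygenation. Finish with 0.1 mM hydrogen peroxide to verify the probe.

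5. Establish which enzyme is responding with NADH autofluorescence and 1 µM rotenone. In wild type, rotenone should raise NADH and prevent a further hypoxic increase. With NDI1, it should do little, and the hypoxic increase should persist, probably with faster kinetics.

6. Average the pilot ΔR values within each mouse, keeping their signs. For 80% power at a two-sided 5% level, start with n ≈ 16s²/d² mice per group, where s is the standard deviation between mice and d is the difference you need to detect. Refine small estimates with a t-based calculation.

Evidence for the reversal is limited, so let your own pilot supply its size and variability. Reword the aim to ask whether rescue changes ROS compartmentalization. Even a clear matrix rise will not prove that ROS drives the rescue, because NADH signaling returns too.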